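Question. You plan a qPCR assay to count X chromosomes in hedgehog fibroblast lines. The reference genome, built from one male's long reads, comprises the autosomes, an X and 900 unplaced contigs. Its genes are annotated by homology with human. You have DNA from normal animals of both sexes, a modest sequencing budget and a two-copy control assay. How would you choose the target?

Model answer. The donor carried a chromosome for which the reference has no entry. Sequence with no proper destination does not necessarily vanish during assembly, since it may remain unplaced or be attached to another chromosome, whose name it then takes.

Here the missing entry is the Y, so megabases of the listed X, or of an autosome, could be Y sequence. Whether this is so in the hedgehog needs testing. A target in such a block would score normal XX lines as having no X, while giving a reassuring single copy in males.

The target should therefore be chosen from local read depth. Sequence about three animals per sex at 12–18-fold coverage, normalise each to its autosomes, and plot the female:male ratio in windows, retaining sites with no reads. Expect two for X-specific sequence and one for autosomal or pseudoautosomal sequence. Treat ratios below about 0.3 as candidate Y, to be confirmed by male-specific PCR. Some true Y scores higher, so avoid ambiguous windows too. Place the primers well inside a stretch with a ratio near two, and check that normal females amplify one normalised cycle before males.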